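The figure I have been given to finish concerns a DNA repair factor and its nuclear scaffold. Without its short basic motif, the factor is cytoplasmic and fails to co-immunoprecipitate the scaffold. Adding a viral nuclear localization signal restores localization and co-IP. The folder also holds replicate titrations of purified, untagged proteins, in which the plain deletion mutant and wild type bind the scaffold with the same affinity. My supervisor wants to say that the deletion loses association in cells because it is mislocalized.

Is there any reason to doubt that reading? A rescue like this is ambiguous when the deletion mutant has only been seen to bind while carrying an added signal. The new basic sequence might then be filling in for the old one at the binding surface. In that position I would change the third residue of the native import core and look for a protein that stayed nuclear but lost its partner.

Here, though, the titrations used the plain deletion. That protein has neither the native motif nor a viral replacement, and it binds as well as wild type. There is no binding defect for the added signal to conceal, so the point mutants are unnecessary for this claim.

I will assemble the figure as planned, with the images first, the co-IP and its input lanes next, and the binding curves last. The legend will state that the motif is required for nuclear localization and dispensable for scaffold binding, and that restoring import restores association in cells. My supervisor's interpretation stands.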